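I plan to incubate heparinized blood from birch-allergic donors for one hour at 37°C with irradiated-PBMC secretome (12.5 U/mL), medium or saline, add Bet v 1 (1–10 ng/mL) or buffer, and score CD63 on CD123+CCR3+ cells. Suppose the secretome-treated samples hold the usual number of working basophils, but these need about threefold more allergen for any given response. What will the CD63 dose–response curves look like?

The secretome curve will lie to the right of the medium and saline curves by about threefold, or half a log unit, with essentially the same shape and maximum. Assuming the medium is inert, the two controls will overlap, and buffer-only samples should all stay at background.

Treated cells given 3 ng/mL Bet v 1 will respond roughly like controls given 1 ng/mL, and at 10 ng/mL they will resemble controls at a little over 3 ng/mL. Killing of basophils could mimic inhibition, but it would mean fewer responsive cells, and your samples retain the usual number. Each working cell simply needs more allergen, so the EC50 triples while the attainable percentage of CD63-positive cells is preserved.

Your tenfold dose range will show only part of each curve, and which part depends on the donor. Where the control response is still rising, the treated values will be clearly lower. In very sensitive donors, who are already near their plateau at 1 ng/mL, the gap will be small and will close at the higher doses.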